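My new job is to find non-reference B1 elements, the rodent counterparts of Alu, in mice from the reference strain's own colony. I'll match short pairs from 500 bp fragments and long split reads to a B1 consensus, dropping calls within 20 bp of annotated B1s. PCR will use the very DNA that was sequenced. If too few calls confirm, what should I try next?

Differences between animals wouldn't explain it, as both assays use the same DNA.

I notice that I'm detecting by sequence but excluding by name, with one distance for two sorts of evidence. That lets differently named relatives through, along with errors from whichever evidence reaches farther.

B1, like Alu, derives from 7SL RNA, so 7SL loci could be posing as insertions. Pairs of extreme length could also place existing B1s well outside my 20 bp. I'd be overcounting new elements. Both things happen with human Alus, but in mice they are my suspicions.

So I'd plot call density against distance to the nearest 7SL and B1 annotation, separately for pairs and split reads. If I'm right, failures should concentrate in peaks beside them. I'd start from the human settings: no candidates of any kind within 200 bp of 7SLRNA, and no pair-only calls within one upper-percentile fragment length of a reference element. Uniquely anchored long split reads would skip that second mask. Then I'd adjust each width until its peak disappears, counting the confirmed insertions that I lose.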